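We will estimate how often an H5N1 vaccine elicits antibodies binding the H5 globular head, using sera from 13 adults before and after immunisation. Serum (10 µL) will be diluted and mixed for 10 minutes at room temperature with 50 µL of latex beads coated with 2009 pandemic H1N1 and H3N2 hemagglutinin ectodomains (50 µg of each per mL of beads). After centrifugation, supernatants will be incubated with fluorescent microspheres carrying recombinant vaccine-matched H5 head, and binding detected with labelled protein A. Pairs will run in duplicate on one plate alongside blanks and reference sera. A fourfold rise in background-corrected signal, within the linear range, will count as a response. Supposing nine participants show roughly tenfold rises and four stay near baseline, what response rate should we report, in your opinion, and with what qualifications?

The count depends on whether the four flat pairs are true non-responders, so it is worth asking whether the H1 and H3 beads could have removed their H5 head antibodies. Each sample meets about 2.5 µg of each hemagglutinin, enough to deplete antibodies that recognise those proteins. However, the epitopes H5 shares with them lie mainly in the stem, which the detection antigen lacks. The heads are antigenically very different, so most antibodies against the H5 head will stay in the supernatant.

A few antibodies to conserved head epitopes may be lost, but reducing a tenfold rise to near baseline would require almost the entire response to be of that kind, which is unlikely in polyclonal serum. Any proportional, nonspecific loss affects both members of a pair and largely cancels in the ratio. With the two groups sitting well clear of the fourfold cutoff, adsorption is unlikely to have changed anyone's classification.

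The main qualification is sample size, since each participant moves the estimate by nearly eight percentage points. The endpoint is also binding antibody, chiefly IgG detected by protein A, so it does not establish neutralisation or protection.

Report that 9 of 13 participants, or 69% (exact 95% confidence interval roughly 39% to 91%), had at least a fourfold rise in H5 head-binding signal after H1/H3 adsorption, with responders rising about tenfold.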